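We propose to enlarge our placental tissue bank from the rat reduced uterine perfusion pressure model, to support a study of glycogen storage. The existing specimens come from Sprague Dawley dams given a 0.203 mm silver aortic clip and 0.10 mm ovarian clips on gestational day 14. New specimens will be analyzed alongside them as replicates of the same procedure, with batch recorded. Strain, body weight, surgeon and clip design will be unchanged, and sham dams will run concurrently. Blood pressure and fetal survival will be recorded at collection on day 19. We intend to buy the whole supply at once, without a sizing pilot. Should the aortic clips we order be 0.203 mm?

The new placentas are meant to be replicates of the old ones, so what matters is reproducing the original constriction. A 0.203 mm aortic clip with 0.10 mm ovarian clips on day 14 is the conventional arrangement for this model, and it is the one your bank already contains.

I would first ask whether the same gap could give a different insult. A fixed opening restricts flow according to the vessel inside it, so a change in strain, body size or gestational age could make it too severe or too mild. You are holding all of those constant, along with the surgeon and clip design. That removes the usual reasons for a sizing pilot, and choosing another gap would itself introduce a difference between batches.

Could the clips fail to do their job without your noticing? Silver is soft, and a clip can spread or slip, leaving a nominally treated dam with nearly normal perfusion. That is a problem with individual clips and would not be solved by ordering another size. Blood pressure and fetal survival, compared with concurrent shams, should reveal any substantial loss of effect across the batch.

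The opposite worry is a glycogen difference that looks like ischemia but comes from something else. Placental glycogen changes through late gestation and can degrade with delayed processing or poor storage. Collection on day 19 deals with gestational timing, while concurrent shams and recorded batch help separate handling effects from treatment. None of this bears on the gap you should buy.

So yes, order 0.203 mm aortic clips and go ahead with the full supply as planned. I am confident that matching the existing specification is the right choice, and I see nothing here that calls for a pilot.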